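In mouse heart, two different RNAs end in the same triadin exons. One is the long messenger, and the other starts at an internal promoter. Primers in those exons count both, although they are suitable in tissues where that promoter is silent.

Stool DNA poses a similar problem in short bowel syndrome. Several genes used to recognise bile acid conversion appear with almost none of its products, probably because other bacteria carry related genes. Each identifier loses its exclusiveness in a new setting.

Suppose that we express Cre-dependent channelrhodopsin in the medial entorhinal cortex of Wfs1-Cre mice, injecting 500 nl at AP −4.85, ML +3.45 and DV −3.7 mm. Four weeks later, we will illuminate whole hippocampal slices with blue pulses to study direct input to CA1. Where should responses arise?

Wfs1 is our sole identifier, like the exons or stool genes, and the ventral site is our new setting. If dentate-projecting cells share it there, we would credit their effects to the CA1 pathway.

With tau as cargo, this driver gives CA1-selective spread at DV −3.3, but dentate spread and weaker CA1 labelling at −3.7. The cause is unproven, and our cargo and volume differ, so dentate responses are a suspicion to test.

1. Pilot both depths with a Cre-dependent reporter, matching serotype and volume.
2. Co-stain for Wfs1 and reelin, which marks dentate-projecting cells.
3. Inspect terminals in CA1 stratum lacunosum and the dentate molecular layer.
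4. Adopt −3.3 if it proves selective, and record from both subfields without pooling depths.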